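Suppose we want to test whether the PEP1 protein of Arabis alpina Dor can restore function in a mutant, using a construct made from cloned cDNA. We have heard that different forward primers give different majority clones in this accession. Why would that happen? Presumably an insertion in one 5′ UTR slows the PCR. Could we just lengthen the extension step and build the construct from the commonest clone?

Start with the gene. Two tandem copies of exon 1 splice onto shared downstream exons, giving two coding sequences. Let their transcript abundances be A and B, and let a and b be their overall recoveries with a given forward primer. The expected clone ratio is then (A × a)/(B × b).

Changing the primer leaves A/B fixed but alters a/b, and in Dor this reverses the majority. Picking more clones changes neither factor. The winner can be a form that supplies only a few percent of leaf transcripts, so your construct could test the minor protein alone.

Why recovery differs is unsettled. The insertion may impede amplification, but most transcripts from one copy may instead lack the primer site, which longer extension could not fix.

It follows that you should vary the primer. Using the same cDNA and reverse primer, run two forward primers separately, first trying one just upstream of the start codon. Clone each product, keep rare forms, and match them to the genomic exon copies. Then build a construct for each coding sequence and test both.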